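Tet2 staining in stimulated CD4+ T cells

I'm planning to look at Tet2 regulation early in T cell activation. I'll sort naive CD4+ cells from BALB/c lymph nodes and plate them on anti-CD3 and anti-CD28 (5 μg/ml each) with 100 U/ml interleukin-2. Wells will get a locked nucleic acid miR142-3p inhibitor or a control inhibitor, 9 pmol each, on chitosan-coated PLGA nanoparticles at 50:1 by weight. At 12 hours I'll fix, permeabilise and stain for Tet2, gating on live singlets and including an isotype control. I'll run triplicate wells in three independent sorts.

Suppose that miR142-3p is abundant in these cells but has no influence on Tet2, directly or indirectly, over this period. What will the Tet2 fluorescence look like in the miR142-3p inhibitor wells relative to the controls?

Let's start with what the inhibitor does. It binds miR142-3p and releases that microRNA's targets from repression. We have assumed that nothing downstream reaches Tet2 within these 12 hours, so even complete inhibition gives us no route to a change. The microRNA's abundance affects how much inhibitor we need, but creates no link to Tet2.

Could the oligonucleotide raise Tet2 by some other route? Locked nucleic acids can bind unintended RNAs or proteins, and chitosan-coated particles can stress cells. However, both arms get the same particles and oligonucleotide dose, so with a chemically matched control, those general effects should be shared. What remains is an effect peculiar to the inhibitor's sequence. For us to see that, it would have to hit a Tet2 regulator hard enough to shift the protein level within 12 hours, including the time needed for uptake and endosomal escape. If we assume a 200 μl well, we have roughly 45 nM, a modest dose of which only a fraction reaches the cytosol. Such an effect is possible, but nothing here makes it likely.

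Activation itself may change Tet2, along with cell size and background staining, but we stimulate both arms identically, so that moves them together.

We should therefore expect essentially the same Tet2 fluorescence in the inhibitor and control wells. The histograms should overlap, and the ratio of median intensities should sit near one across the three sorts, with ordinary scatter and no consistent direction.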